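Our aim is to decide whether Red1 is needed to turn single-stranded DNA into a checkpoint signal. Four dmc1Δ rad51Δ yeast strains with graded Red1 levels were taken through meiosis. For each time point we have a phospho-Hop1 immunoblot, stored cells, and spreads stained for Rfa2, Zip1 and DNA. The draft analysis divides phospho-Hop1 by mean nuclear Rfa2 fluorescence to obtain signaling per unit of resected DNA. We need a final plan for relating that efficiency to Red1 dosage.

Rfa2 fluorescence in a spread arises from RPA on resected chromosomes and also from large clumps in DAPI-poor spaces. The clumps appear even in resection-defective rad50S cells and grow more frequent as Red1 declines. Counting them would inflate our denominator in low-Red1 strains, which could create or exaggerate the signaling defect we are testing. The denominator must be settled first.

1. **Add controls.** Process a rad50S version of every Red1 genotype in parallel, providing breaks without resection.
2. **Match stages.** Use spindle separation to choose samples preceding prophase exit, and score Zip1-positive nuclei. Low-Red1 cells can escape arrest.
3. **Separate the signals.** Trace the full spread and, separately, its chromatin, leaving DAPI-poor gaps open. Define clumps by large size and low DAPI using the controls, then score blind. Brightness alone could exclude real tracks.
4. **Describe the clumps.** Record their frequency in at least 100 nuclei per strain and their share of whole-spread intensity, subtracting background from both intensities. That share cannot be assumed.
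5. **Measure chromosomal RPA.** Sum intensity on chromatin outside clumps and subtract retained area multiplied by background per pixel. Include clump-bearing nuclei to avoid selecting cells by genotype.
6. **Test the measurement.** Masking is an unvalidated precaution. Abandon the imaging denominator if rad50S stays well above baseline or modest cutoff changes erase strain differences.
7. **Examine the DNA.** On a hotspot Southern blot, inspect the downward smear and calculate the fraction of lane signal in bands above the parental fragment, minus its time-zero value. Quantify breaks independently, since low Red1 gives somewhat fewer breaks but longer tracts.
8. **Assess signaling.** Compare phospho-Hop1 with the physical break and resection measurements at each dosage. Treat its ratio to corrected Rfa2 as secondary.

We will infer reduced efficiency only if signaling falls by more than the DNA measurements can account for.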